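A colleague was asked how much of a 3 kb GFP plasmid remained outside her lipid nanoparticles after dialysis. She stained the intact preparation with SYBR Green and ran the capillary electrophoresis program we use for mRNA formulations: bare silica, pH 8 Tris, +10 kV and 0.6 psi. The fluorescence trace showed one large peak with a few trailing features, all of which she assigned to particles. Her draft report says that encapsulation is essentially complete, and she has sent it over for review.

Repeat the measurement with electroosmotic flow suppressed and the polarity reversed before reporting a figure. The existing program resolves free mRNA, but free plasmid travels with the particles, which also take up stain and have a similar mobility at pH 8. Her trace could therefore conceal plenty of unencapsulated DNA. The following changes bring that DNA out well in front.

1. Take a 50 µm silica capillary, 40 cm long and 30 cm to the detector. Replace the NaOH rinse with one minute of dynamic neutral coating solution.
2. Fill with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green.
3. Add 10% by volume of 1:100 dye to the intact sample, then inject at 1 psi for 10 seconds.
4. Run at **−10 kV with 0.6 psi forward pressure**, exciting at 488 nm and detecting at 520 nm. Look for free DNA around 2–3 minutes and particles around 4–7.5 minutes. Adjust the voltage-to-pressure ratio if they crowd together.
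5. Spike in plasmid and check that the early peak grows proportionally.
6. Treat another aliquot with 10–50% propanol for ten minutes at room temperature before staining, choosing a level where release plateaus. Signal should move into the early peak. Avoid Triton, whose micelles might interfere.
7. Calibrate both aliquots against matrix-matched plasmid standards and correct for dilution. Percent free is 100 × free concentration (intact) / total concentration (disrupted).

She should not substitute the early peak's share of total area, because encapsulated DNA stains weakly and that shortcut inflates the free fraction.

The evidence for this procedure is limited to a few formulations with a plasmid of about this size, so she should check recovery, linearity and detection limits with spikes and dilutions. Her report should also note that the early peak may include DNA–lipid complexes outside the particles.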